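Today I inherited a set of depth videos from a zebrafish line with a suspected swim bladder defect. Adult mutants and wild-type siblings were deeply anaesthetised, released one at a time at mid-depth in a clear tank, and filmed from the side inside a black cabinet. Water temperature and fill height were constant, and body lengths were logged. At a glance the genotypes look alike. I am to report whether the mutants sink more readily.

Similar depths inside a cabinet would give me pause if these fish were choosing where to swim. Shelter can hide bottom-dwelling in a mutant that overreacts to open surroundings, and then an exposed recording is needed too. These animals were anaesthetised, though. Their movement depends on buoyancy and drag, which a view of the room cannot change. The cabinet footage will do.

I'll mask the genotype labels, calibrate distance against the water height, and track each fish over the same short interval after release. Vertical displacement divided by time gives a velocity, with downward counted as positive. Any exclusions for a pushed release or active swimming will be made before I unmask the labels.

Because the fish were tested singly, each is one replicate. I'll estimate the mutant-minus-sibling difference with a confidence interval, adjusting for body length. If that interval excludes a meaningful increase, I'll report that the mutants sink no more readily under these conditions. If it is too wide to tell, I'll ask for more fish in the same setup.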